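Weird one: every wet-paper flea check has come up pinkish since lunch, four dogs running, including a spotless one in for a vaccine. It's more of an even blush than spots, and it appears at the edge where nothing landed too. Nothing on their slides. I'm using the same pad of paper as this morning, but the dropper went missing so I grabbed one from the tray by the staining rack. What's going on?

That dropper has very likely been used for the red stain, the eosin in Diff-Quik, and is tinting your water. Flea dirt gives separate red-brown halos around dark specks, whereas an even blush where nothing landed means the colour is arriving with the liquid.

To check, take two clean pieces from the same pad, with no coat debris. Wet one straight from the tap and the other using the borrowed dropper and your usual water. If only the second turns pink, you have your answer. Replace the dropper and the water, and wash or swap the pot, since dipping will have carried dye into it.

If the tap-wetted piece goes pink too, the pad or the bench under it has probably picked up stain since this morning. Wipe the surface, change your gloves and use fresh paper or damp white cotton wool.

Record those four checks as invalid, because the blush isn't evidence of fleas but could have hidden a faint true positive. Re-comb any dogs still in the building, and tell the vet if anyone was diagnosed or treated on that result. Itchy dogs that have gone home are worth a repeat, as clear slides don't exclude fleas. This morning's results stand.

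A labelled squeeze bottle of water kept with the flea combs will stop it happening again.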